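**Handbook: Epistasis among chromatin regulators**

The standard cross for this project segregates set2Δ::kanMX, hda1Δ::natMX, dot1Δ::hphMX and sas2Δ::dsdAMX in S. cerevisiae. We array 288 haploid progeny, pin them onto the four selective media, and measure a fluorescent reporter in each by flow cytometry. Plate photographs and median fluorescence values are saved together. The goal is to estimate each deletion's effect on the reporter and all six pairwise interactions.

Growth on D-serine can misreport genotype much more often than growth on antibiotics. With balanced alleles, random symmetric errors at rate e scale the sas2 terms by about 1 − 2e, so 15% miscalls would cost about 30%.

1. **Confirm SAS2 status by colony PCR in all 288 cytometry stocks.** Control strains miss background-specific errors, and ratios hide errors that cancel. Use three primers (flanking, cassette and native gene) giving a different size for each allele, alongside both parents and a template-free reaction.
2. Rerun failures, and restreak and check ploidy where both products appear, because neither outcome gives a haploid genotype.
3. Verify the three antibiotic loci in roughly 30 progeny across classes. A confirmed error means typing that locus throughout, as more are likely.
4. Compare PCR with the photographs by plate, background and direction, retesting conflicts from single colonies. Typical error rates are poorly established, and this measures ours.
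5. Store plate, PCR and final calls separately for auditing. Recheck segregation and model only final calls, leaving doubtful ones missing, since guesses reintroduce error.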